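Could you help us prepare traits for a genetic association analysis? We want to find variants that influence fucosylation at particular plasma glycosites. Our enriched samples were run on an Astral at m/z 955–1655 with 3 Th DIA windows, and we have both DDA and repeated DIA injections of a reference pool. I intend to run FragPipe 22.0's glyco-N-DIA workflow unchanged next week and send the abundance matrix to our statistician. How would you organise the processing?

Settle which traits can reach that matrix before launching the cohort. The unchanged workflow writes a glycan to the library only when UniMod has an identifier for it. Be prepared for nearly half your identifications to drop out, possibly including fucosylated forms you need. Acquiring more data or searching more glycans won't change that rule.

1. Establish coverage by searching the pool's DIA directly in Byonic. Use MS1 precursor assignment, two precursors per scan, 10/20 ppm precursor/fragment tolerances and 1% FDR, keeping recurring hits. Skip MSFragger's DDA mode for these files, as it finds very little, and expect DIA-Umpire to be severalfold shallower.
2. Export the DDA library and work out what proportion of distinct identified peptide-glycan pairs survives, both overall and by composition.
3. Try adding lost compositions to the builder's UniMod table. This is an unvalidated fix, so recount and confirm that they acquire abundances. If they don't, tell your statistician which traits went unmeasured.
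4. Review Y ions and isotope assignments for multiply fucosylated traits, because a one-isotope error can turn a sialic acid into two apparent fucoses.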